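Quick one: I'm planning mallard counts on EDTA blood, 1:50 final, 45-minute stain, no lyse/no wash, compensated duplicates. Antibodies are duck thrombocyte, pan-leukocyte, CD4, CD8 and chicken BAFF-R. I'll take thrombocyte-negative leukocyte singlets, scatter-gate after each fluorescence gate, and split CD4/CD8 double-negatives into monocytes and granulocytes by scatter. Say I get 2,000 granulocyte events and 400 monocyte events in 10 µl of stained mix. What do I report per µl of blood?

Duck red cells and thrombocytes are nucleated, so scatter alone can't cleanly separate them from leukocytes. Your antibodies do that job first: the pan-leukocyte gate excludes red cells, and the thrombocyte marker removes the main lymphocyte lookalike. With no lysis or washing, the events in a known volume then convert directly to a blood count.

Could the wrong cells still fill your last two gates? Red cells would have to both stain as leukocytes and match the scatter of those populations, and the singlet gate removes most that are stuck to a leukocyte. Any B cells among the double-negatives are small, low in side scatter and identifiable by BAFF-R. Granulocytes have distinctly higher side scatter than monocytes, so a little boundary overlap shouldn't materially change either count.

Your 10 µl of 1:50 mix contains 0.2 µl of blood, so multiply the events by five. **Report 10,000 granulocytes and 2,000 monocytes per µl of blood**, averaged with the duplicate. Counting error alone is roughly 2% and 5%, respectively.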